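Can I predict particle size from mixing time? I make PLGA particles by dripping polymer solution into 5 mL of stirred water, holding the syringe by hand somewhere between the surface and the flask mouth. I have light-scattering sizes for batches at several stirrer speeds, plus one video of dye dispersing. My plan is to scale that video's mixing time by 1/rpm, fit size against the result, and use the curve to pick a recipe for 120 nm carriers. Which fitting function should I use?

Fix the mixing times before fitting anything. A few centimetres of fall can speed mixing roughly five- to eightfold, against three- to fivefold for doubled rpm, so your hand position could scramble the horizontal axis. Weak stirring can erase the height benefit, which rules out a single correction factor.

Clamp the syringe and cross three heights above the liquid with three speeds. Film an indicator colour change at least four times per combination, since these ratios depend on the apparatus. Then remake particles at those settings and fit size against measured time.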